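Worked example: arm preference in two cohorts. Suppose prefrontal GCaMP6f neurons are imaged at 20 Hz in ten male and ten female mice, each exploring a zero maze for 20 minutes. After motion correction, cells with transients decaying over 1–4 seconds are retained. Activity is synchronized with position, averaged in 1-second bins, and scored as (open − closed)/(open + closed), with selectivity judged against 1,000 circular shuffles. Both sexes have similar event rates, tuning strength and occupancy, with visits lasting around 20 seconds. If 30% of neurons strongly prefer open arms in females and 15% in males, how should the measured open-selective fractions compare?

Circular-shuffle testing grew up largely around hippocampal place cells in animals making repeated passes through the same locations. It relies on many separate visits, a signal that is brief relative to those visits, and comparable sampling between groups. The question is whether slow calcium signals in a zero maze meet those conditions.

The first risk is that fluorescence carries over from one compartment into the next. This would seriously blur selectivity if visits lasted only a few seconds. Here, decays of 1–4 seconds affect only the start of a 20-second visit, so the contrast should weaken modestly, and similarly in both sexes.

The second risk is that sparse sampling hides selective cells more often in one sex. Twenty minutes allows roughly 60 visits, about 30 to each compartment type, which should be adequate for strongly tuned cells. Circular shifts preserve each trace's autocorrelation, so adjacent bins are not mistaken for independent evidence. Erasing a twofold difference would require detection to be about half as efficient in females, which is implausible with similar event rates, tuning and occupancy.

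The measured open-selective fraction should therefore be about twice as high in females, near 30% versus 15%. Missed cells will lower both figures, while false positives will slightly compress the ratio. As a rough illustration, 90% sensitivity and a 2.5% false-positive rate would give 29% and 16%.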